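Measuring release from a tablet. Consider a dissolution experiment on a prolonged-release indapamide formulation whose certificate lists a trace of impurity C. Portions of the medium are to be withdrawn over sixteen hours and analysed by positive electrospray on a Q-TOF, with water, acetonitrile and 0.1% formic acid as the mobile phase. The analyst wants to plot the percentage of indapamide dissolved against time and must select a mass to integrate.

The ordinary protonated molecule is the correct choice. A second mass is needed when the analyte is impurity C, which may give mostly m/z 147.0917 instead of the expected 149.1073. A dissolution curve, however, measures the parent drug, and indapamide is properly followed as [M+H]⁺ whatever traces the certificate lists. Extract 366.0674, integrate the peak at the retention time of an indapamide standard, and convert the areas to concentrations with calibrators prepared in the medium. Correct for the volume withdrawn, then plot each amount as a percentage of the labelled dose.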